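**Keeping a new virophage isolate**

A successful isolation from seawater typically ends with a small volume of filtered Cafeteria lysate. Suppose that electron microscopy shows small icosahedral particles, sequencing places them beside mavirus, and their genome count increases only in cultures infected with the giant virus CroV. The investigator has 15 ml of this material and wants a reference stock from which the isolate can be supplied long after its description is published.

Preserve the isolate within a host genome, because freezing reportedly inactivates free particles. This claim is poorly documented, but a thawed aliquot can be tested for growth.

Remove CroV by two 0.22 µm filtrations and inoculate a host lacking inducible virophages. After a week of integration, clone by dilution, identify carriers by qPCR, and cryopreserve them.

To regain particles, infect revived cells with CroV. The small yield usually needs one amplification in unmodified host, at multiplicities of at most 0.01 for virophage and 0.1 for CroV. Verify the entire recovery before distributing vials.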